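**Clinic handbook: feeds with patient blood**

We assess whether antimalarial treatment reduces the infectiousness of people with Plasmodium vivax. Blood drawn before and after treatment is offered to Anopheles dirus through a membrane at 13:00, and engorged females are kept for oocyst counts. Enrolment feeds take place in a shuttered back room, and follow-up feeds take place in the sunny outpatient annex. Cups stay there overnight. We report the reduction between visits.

1. **Use the same lighting at every visit.** Keep cups dark for three hours before feeding, under foil during feeding, and in an opaque container for about 18 hours afterwards, then resume a 12:12 cycle. Darkness around the meal raises Plasmodium falciparum prevalence and intensity in Anopheles coluzzii, so a darker enrolment feed could exaggerate the drug's benefit.
2. **Do this even when timing and engorgement match.** The effect occurs at the same hour and with similar meal sizes.
3. **Run both visit types in each room, and log temperature and humidity inside the containers.** Otherwise, room differences remain tied to treatment.
4. **Check the effect here.** It is untested in our species. Split one cohort and blood sample between dark and lit cups in one incubator, repeat over several feeds, and compare meal sizes in a subsample.
5. **Report prevalence and intensity.** Calculate 100 × (1 − after/before) for each, because prevalence saturates in heavy infections. Flag older pairs from different rooms, whose reductions may include a lighting effect.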